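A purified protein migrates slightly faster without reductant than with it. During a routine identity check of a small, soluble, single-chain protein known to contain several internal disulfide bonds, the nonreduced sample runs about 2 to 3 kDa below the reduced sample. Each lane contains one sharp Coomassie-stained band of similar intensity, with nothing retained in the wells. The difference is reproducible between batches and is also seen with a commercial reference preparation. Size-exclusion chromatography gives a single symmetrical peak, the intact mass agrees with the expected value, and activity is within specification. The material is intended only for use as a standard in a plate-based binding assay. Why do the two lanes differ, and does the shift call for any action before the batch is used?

The shift is normal, and the batch can be used without further action.

Intact internal disulfides prevent the chain from unfolding fully in SDS, so it stays more compact and moves through the gel faster. Reduction lets it extend and migrate closer to its true molecular weight. The 2 to 3 kDa difference is only apparent, as the actual mass changes by about 2 Da per disulfide.

Single sharp bands and a symmetrical size-exclusion peak argue against aggregation or clipping, while the mass, activity and matching reference support correct identity and folding.

Record the shift as an expected feature for future batches. On those gels, leave an empty lane between reduced and nonreduced samples, because reductant can diffuse sideways and create a misleading slanted or doubled band.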